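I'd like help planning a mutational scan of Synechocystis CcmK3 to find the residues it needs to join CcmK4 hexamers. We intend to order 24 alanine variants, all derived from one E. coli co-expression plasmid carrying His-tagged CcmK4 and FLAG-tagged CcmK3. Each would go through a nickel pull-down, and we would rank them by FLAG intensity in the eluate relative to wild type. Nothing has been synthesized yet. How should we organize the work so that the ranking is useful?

Most people would put both tags on the C-termini and order the whole panel at once. With these proteins, that lowers bait recovery and weakens the wild-type FLAG band, leaving little room to measure a loss. Every variant would inherit the handicap. Two N-terminal tags also reduce the signal, so get the parent right first.

1. Build the parent with His4 at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. Give each gene its own T7 promoter and terminator.

2. Build a positive control that co-expresses His-tagged and FLAG-tagged CcmK4.

3. Grow both at 37°C and induce with 0.2 mM IPTG for three to four hours. Also express the two parent proteins separately and pool those cells before lysis, to reveal any signal that arises without co-expression.

4. Purify equal amounts of cells. Examine lysate, soluble fraction and eluate by gel staining and anti-FLAG blotting. The parent should give an intense FLAG band, somewhat below the CcmK4 control. Once you have that band, intact bait and a blank pooled-cell eluate, order the variants.

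5. Include wild type and the positive control with every batch, and use unsaturated exposures.

6. Inspect the bait before scoring each variant. CcmK3 can affect how much bait comes back, and an eluate lacking CcmK4 cannot be scored for mixing. Check the lysate too, since a poorly expressed variant can look like one that fails to assemble.

7. For the interpretable samples, divide the FLAG signal by the stained bait signal, then divide by the same ratio for wild type. Describe this as relative co-purification of the tagged proteins, since nobody has established which tag design best represents untagged mixing.

Take forward the variants that express normally and leave bait recovery intact but repeatedly lower that ratio.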